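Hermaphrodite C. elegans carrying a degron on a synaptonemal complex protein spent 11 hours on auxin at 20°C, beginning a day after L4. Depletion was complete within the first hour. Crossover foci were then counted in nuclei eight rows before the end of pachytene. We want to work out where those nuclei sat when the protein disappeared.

Row 8 lies within the last 12 pachytene rows, where nuclei have slowed well below the customary row per hour. Each row crossed uses 1 ÷ local speed hours, so total time is Σ(rows ÷ local speed).

Now spend the ten protein-free hours in reverse. Returning to row 12 at 0.57 rows per hour uses seven. The other three, at the mid-pachytene speed of 0.79, cover just over two rows. The nuclei were therefore near row 14, whereas a constant row per hour gives 18. These speeds are approximate, and following locally photoconverted nuclei would check them.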